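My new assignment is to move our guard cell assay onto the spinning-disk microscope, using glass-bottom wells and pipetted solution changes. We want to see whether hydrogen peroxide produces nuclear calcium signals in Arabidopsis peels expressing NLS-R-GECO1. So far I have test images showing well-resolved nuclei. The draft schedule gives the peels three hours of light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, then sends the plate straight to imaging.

The schedule needs a wash. These are the same cells and sensor as in our perfusion chamber, so 20 µM CaCl₂ can still make the nuclei fluctuate. Going straight to imaging would give me an unsteady reference and peaks I might wrongly attribute to peroxide.

I will keep the opening step, then exchange each well thoroughly into buffer made without CaCl₂. Leftover liquid carries calcium, so I will rinse several times. Washing each well just before its turn will keep deprivation short.

At one frame every ten seconds, I will capture five minutes of baseline, 45 minutes with peroxide in the wash buffer, and five minutes with 100 mM CaCl₂ as a sensor test. I will measure peaks and area as fractional changes from mean baseline brightness.

Peroxide may need external calcium to act. If so, I must compare peroxide plus calcium against calcium alone.

The omission has little independent testing, so I will begin by following vehicle wells, with and without calcium, for the whole run.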